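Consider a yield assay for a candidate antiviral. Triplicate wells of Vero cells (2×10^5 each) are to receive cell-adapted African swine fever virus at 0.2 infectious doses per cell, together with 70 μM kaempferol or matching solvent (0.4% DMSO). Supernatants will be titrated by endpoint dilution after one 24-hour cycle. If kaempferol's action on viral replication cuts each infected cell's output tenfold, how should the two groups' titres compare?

Each well receives 4×10^4 infectious doses, infecting at most about 18% of cells, or 3.6×10^4. One cycle leaves little opportunity for spread to amplify a difference.

Some inoculum remains unadsorbed and, without a wash, joins the progeny in both groups. If half survives and control cells each release roughly 10 to 100 infectious doses, a tenfold reduction appears as about sevenfold to 9.5-fold. Serious compression would require release of only a few doses per cell, which is less likely for an adapted strain. A post-adsorption sample would establish this background.

Progeny production also requires healthy cells, so toxicity could lower yield. To imitate the stated effect, however, it would have to remove most productive capacity. That is unlikely in Vero monolayers after only 24 hours at 70 μM, and parallel uninfected viability wells would reveal it.

Much progeny stays cell-associated, but that fraction cancels unless kaempferol also changes release. Kaempferol carried into the titration is diluted far below active concentrations before the endpoint.

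The treated supernatants should therefore titre about tenfold lower than the solvent controls, a difference of approximately one log10, or slightly less if residual inoculum is left in the wells.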